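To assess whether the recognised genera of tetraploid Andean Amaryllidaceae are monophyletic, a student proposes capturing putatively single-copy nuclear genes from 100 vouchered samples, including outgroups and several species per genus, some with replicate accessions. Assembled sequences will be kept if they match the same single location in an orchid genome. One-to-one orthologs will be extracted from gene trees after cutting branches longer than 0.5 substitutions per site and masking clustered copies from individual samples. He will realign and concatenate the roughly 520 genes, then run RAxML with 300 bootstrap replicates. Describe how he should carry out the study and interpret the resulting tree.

Orthology deserves attention first, because a single match in an orchid does not establish that a gene is single-copy in these tetraploids. Copies from genome doubling will also usually be separated by far less than 0.5 substitutions per site, so that cutoff mainly removes misassemblies and ancient paralogs. The useful protection comes from the gene trees. Copies clustering within one sample give essentially the same placement whichever is kept, while older duplicates recovered in separate clades repeat samples and fail the one-to-one criterion.

Some mismatched copies will survive through differential loss or incomplete recovery. To create or break a well-marked genus, however, they would have to favour the same wrong grouping across a substantial share of roughly 520 genes. Scattered mistakes are more likely to add noise around short branches, and discarding loci mostly costs resolution. Pruning is therefore unlikely to determine the main conclusions.

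Concatenation can also give high bootstrap support where genes disagree through incomplete lineage sorting or hybridisation. This matters chiefly on very short branches and for individual hybrid species. Uncertainty about the order in which genera diverged need not undermine the monophyly of each.

The student can proceed as proposed, including each genus's type species where possible. He should record locus recovery and copy number per sample, prune, realign and trim, then run partitioned RAxML with the 300 bootstraps and root on the outgroups. He should check that replicate accessions group together and use the existing gene trees to obtain concordance values and an ASTRAL comparison.

A genus forming an exclusive, well-supported clade with gene-tree agreement can be accepted as monophyletic for the species sampled. Members placed firmly and consistently with another genus indicate non-monophyly and warrant re-examining vouchers and generic limits. Weakly supported or conflicting placements should be reported as unresolved.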